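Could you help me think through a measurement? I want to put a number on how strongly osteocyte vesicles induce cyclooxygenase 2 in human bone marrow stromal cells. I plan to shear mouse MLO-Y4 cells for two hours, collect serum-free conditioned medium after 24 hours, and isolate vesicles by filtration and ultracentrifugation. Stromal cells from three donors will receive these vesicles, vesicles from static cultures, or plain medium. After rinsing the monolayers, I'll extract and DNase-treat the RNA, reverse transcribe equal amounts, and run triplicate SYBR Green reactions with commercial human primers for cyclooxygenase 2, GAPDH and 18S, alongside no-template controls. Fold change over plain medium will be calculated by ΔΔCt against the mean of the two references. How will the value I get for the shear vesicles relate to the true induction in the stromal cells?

SYBR Green reports whatever the primers amplify, and ΔΔCt compares that signal with the references in the same sample. Since shear raises cyclooxygenase 2 in MLO-Y4 cells, it is natural to ask whether mouse message carried in the vesicles could be counted as human. For that to matter, enough amplifiable copies would have to remain after rinsing to rival the stromal cells' own transcripts, and both human primers would have to work on the mouse sequence. Vesicle preparations typically supply roughly nanograms of mostly short or fragmented RNA, with very little of any one message, against hundreds of nanograms or more from the monolayer. Primer mismatches will usually reduce that contribution further. Even the highly conserved 18S will be overwhelmingly human.

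Your value should therefore be a good estimate of the true cyclooxygenase 2 mRNA induction at the time of harvest, within ordinary qPCR error. Average the technical triplicates and summarise ΔΔCt across the three donors. Shear vesicles versus plain medium gives the total induction, and shear versus static vesicles gives the part attributable to shearing.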